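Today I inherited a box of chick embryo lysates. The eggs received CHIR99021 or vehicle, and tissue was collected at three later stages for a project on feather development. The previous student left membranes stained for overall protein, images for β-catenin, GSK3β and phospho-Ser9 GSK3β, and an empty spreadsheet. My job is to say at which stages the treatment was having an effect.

First I need something trustworthy to divide by. Total GSK3β is tempting, since an inhibitor sounds as though it should leave the amount of enzyme alone. But CHIR99021 can bring the protein down too. It does so in SH-SY5Y cells with 10 µM over 24 hours, and bird embryo tissue can behave similarly. Insisting on matching bands could cost me the very embryos that responded.

I will use the protein stain instead. Each target gets its own column, calculated as band over stain and then divided by the same quantity in vehicle embryos of that stage. Stage matters because the decrease need not last, and GSK3β may later recover or overshoot. I cannot demand a fall either, or predict its size.

What about phospho-Ser9 over total? Loss of total protein alone would push it upward, so I will display both parts and base no verdict on it.

My call will rest on β-catenin rising beyond the variation among vehicle embryos, with comparable loading. If spare tissue exists, I will check that threshold against AXIN2 induction.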